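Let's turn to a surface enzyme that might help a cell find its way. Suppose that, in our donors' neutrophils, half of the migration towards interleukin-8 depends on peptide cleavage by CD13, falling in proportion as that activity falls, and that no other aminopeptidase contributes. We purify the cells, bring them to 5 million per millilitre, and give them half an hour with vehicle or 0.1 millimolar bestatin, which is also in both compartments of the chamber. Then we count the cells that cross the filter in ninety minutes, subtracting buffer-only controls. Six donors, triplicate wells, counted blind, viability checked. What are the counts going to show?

I first want to know how much CD13 activity survives the bestatin. Its potency is usually defined with purified enzyme and small substrates, which assumes free access to the active site, enough time to bind and an excess of inhibitor. Do intact neutrophils meet those conditions? CD13's catalytic domain faces outwards, so the drug needn't enter the cell. Half an hour should accommodate its slow binding, and five million cells per millilitre supply roughly nanomolar enzyme at most, far too little to deplete 100 μM drug. Interleukin-8 may bring more CD13 to the surface, but bestatin is waiting in both compartments. Taking a rough half-inhibitory concentration of a few to twenty micromolar, I get about 85 to 97 percent inhibition. Potency would have to be several times worse than even the weak end of that range to halve the expected effect.

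Next I wonder about selectivity. Bestatin inhibits other aminopeptidases, but their contribution is excluded here. It can also inhibit leukotriene A4 hydrolase, and so might reduce the leukotriene B4 that neutrophils use to amplify recruitment. That could deepen the inhibition, but it needs both adequate drug inside the cells and substantial reliance on that relay. With interleukin-8 directly driving cells across a short filter, I would expect it to be secondary.

Finally, I consider whether the endpoint could hide slower migration. If nearly all responsive cells crossed early, the treated cells could catch up. Ninety minutes is an ordinary interval for neutrophils, though, and I have no particular reason to think this assay has reached its ceiling.

I therefore expect bestatin to reduce the background-subtracted counts to a little over half of vehicle, roughly 50 to 60 percent. The CD13-independent half remains, along with a small residue of the dependent half. For every 10,000 net migrating cells with vehicle, I would expect about 5,500 with bestatin.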